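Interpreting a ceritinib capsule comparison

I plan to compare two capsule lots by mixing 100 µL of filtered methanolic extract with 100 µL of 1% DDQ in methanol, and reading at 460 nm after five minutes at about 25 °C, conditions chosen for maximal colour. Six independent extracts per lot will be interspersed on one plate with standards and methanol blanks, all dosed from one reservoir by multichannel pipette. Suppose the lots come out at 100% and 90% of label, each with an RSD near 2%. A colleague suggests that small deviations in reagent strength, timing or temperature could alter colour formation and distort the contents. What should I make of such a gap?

The size of the gap can first be set against the scatter. With six independent extracts per lot and an RSD near 2%, the standard error of the difference is about 1.1 percentage points. A ten-point gap therefore has a 95% confidence interval of roughly 7.5 to 12.5 points.

The colleague's mechanism is real, since colour formation between ceritinib and DDQ depends on reagent concentration, time and temperature. To create this gap, however, those conditions would have to lower the response by about 10% in one lot's wells specifically. All wells receive reagent from one reservoir, so an error in its strength is shared by both lots and the standards. The 1% solution is about 44 mM, a large excess over drug at ordinary photometric concentrations. Conditions chosen for maximal colour also tend to lie where the response changes little with small deviations.

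Dispensing delays, temperature gradients and methanol evaporation could still differ across the plate. Because the extracts are interspersed, these effects fall on both lots and mostly appear as scatter, which the 2% RSD already includes. A shared change in response is absorbed by the standards on the same plate. Any remaining imbalance is plausibly of the order of a percentage point, far short of ten.

The gap should be read as a real difference, with the second lot containing about 10% less ceritinib as recovered by this extraction. Small variations in reagent strength, timing or temperature are not a credible explanation. Whether that lot formally fails is a separate question for its specification and the approved assay, since a result of 90% could lie on an acceptance boundary.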